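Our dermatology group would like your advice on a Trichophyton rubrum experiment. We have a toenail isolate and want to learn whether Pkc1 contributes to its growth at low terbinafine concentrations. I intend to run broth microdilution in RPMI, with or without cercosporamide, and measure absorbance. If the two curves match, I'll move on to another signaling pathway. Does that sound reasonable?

Cercosporamide with terbinafine is the pairing that catches my eye, because it can mislead in Candida albicans. In one clinical isolate in YPD, cercosporamide sensitizes cells to fluconazole and fenpropimorph, but not to terbinafine, which also blocks ergosterol production. Staurosporine sensitizes them to all three, and knocking out PKC1 leaves laboratory strains hypersensitive to terbinafine. A dermatophyte in RPMI may differ, so test the pairing before you abandon the pathway.

Get some staurosporine, and find a concentration of each compound that lets your fungus make most of its normal growth. On the same plate, run terbinafine with solvent, with cercosporamide and with staurosporine, plus those three treatments without terbinafine. Express each drug-containing well as a percentage of its matching drug-free control, and look for a drop relative to the solvent pair.

An effect of staurosporine could involve other kinases, so naming Pkc1 as the cause will require genetic evidence. If even one inhibitor produces that drop, keep working on Pkc1.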